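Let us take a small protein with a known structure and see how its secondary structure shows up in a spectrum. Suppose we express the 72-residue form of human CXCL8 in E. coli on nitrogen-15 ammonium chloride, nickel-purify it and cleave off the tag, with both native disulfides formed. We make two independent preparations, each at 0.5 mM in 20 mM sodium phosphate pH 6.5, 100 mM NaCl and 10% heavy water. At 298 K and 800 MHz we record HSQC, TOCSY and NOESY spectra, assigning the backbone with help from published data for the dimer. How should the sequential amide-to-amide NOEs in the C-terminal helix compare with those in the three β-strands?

I'll start with distances, since NOE intensity initially scales with their inverse sixth power. Neighbouring amide protons are about 2.8 Å apart in an α-helix and about 4.3 Å apart in an extended strand, which gives an intensity ratio of roughly 13.

I wonder whether 0.5 mM protein is really a clean dimer. Taking a dissociation constant of roughly 1–10 µM, I get about 90–97% of subunits in dimers. The remaining monomer has essentially the same strands and most of the helix. Higher aggregates would need to be abundant enough to broaden or deplete the spectrum, which is unlikely for correctly folded CXCL8 at about 4 mg/ml, far below its isoelectric point. A well-resolved HSQC matching the dimer assignments would confirm that.

Could the contrast wash out during mixing? A 17 kDa dimer tumbles in roughly 10 ns, giving cross-relaxation rates of about 1 per second for the helical pair and 0.1 for the strand pair. Over 100 ms, the helical transfer is far from saturated. Relay through the alpha proton, only 2.2 Å from the next amide in a strand, will boost the weak peaks somewhat, but shouldn't close the gap. Solvent exchange competes too, yet at pH 6.5 hydrogen-bonded amides exchange much more slowly than these NOEs build up, so losses should mainly affect exposed loops and frayed ends.

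I therefore expect a run of strong sequential amide-to-amide NOEs through the helix, roughly residues 56–70, fading at the terminus. In the three strands they should be weak or absent, roughly five- to tenfold lower at an 80–100 ms mixing time, with local exceptions at turns and bulges. The strands should instead show strong sequential alpha-to-amide NOEs, plus some cross-strand amide contacts that I would assign separately.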